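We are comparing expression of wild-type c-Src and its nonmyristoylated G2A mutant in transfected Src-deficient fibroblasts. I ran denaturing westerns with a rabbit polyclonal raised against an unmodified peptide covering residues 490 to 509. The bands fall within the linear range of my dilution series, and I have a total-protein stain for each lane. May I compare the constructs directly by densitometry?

Yes, go ahead with ordinary densitometry. Subtract the background, divide each Src band by its lane's total-protein signal, and compare the constructs across independent transfections. Myristoylation can weaken detection when a serum was raised against an unmodified peptide close to the N-terminus, even one that omits Gly2. Your immunogen lies nearly five hundred residues from that glycine, so the antibody should recognize both denatured forms equally. You can read a reproducible difference in band intensity as a difference in Src abundance, with no further antibody calibration.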